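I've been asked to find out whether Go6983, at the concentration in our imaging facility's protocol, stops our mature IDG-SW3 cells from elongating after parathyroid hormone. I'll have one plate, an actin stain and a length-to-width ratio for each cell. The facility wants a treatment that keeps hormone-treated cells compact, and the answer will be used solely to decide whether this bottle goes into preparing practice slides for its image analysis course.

Most people would start by putting the one drug beside its vehicle and adding hormone. Do I need anything more?

I would if I were going to claim that elongation requires PKC. In these very cells, Go6983 blocks elongation and the narrower PKC-zeta pseudosubstrate doesn't. The PI3K drugs split too, with LY294002 blocking and wortmannin failing to. A pathway drawn from one compound depends on which compound came out of the freezer. For that kind of claim I'd want two chemically unrelated inhibitors covering the same isoforms, evidence that each held the kinase down for the whole assay, and a block from both.

But the facility is choosing a reagent for practice slides. Compact cells will serve equally well whether Go6983 acts through PKC or through something else, and no result with another inhibitor could change the decision about this bottle. One drug is enough.

I'll set up four conditions in replicate wells: vehicle alone, vehicle with hormone, Go6983 alone and Go6983 with hormone. The DMSO will be the same in all of them. I'll follow the facility's concentration, pretreatment time and hormone exposure, since those are the conditions it will use.

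Then I'll fix and stain all the wells together, image them with the same settings and measure the cells with the file names coded. I'll average the ratios within each well and treat the well as my unit. The two vehicle groups will give me the size of the normal response, and the two drug groups will show how much of it remains. I'll also look at attachment and cell counts, because the class needs intact cells to outline.

If the hormone lengthens the vehicle cells while the Go6983 cells stay compact and attached, I'll tell the facility to go ahead and make its slides with this bottle.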